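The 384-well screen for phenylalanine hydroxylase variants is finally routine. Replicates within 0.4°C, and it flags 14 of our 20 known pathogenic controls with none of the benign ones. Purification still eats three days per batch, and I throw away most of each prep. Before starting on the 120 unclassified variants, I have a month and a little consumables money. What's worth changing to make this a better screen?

I'd spend the month shrinking the purification, since your precision is already ample and preparation is what limits you.

- Spend two weeks moving to 2 to 5 ml autoinduction cultures in 24-well blocks, expressing at 18 to 20°C. Purify on 25 to 50 µl of affinity resin in filter plates, then desalt by plate. At 2 µg per well, 50 µg is plenty, and purification should take a day.
- Use the third week to rerun your controls, including independent wild-type preps. Check that the shifts match your old ones, especially if you retain an MBP tag, which has its own melt. If purity suffers, try 25 to 50 ml cultures with spin columns.
- Give the last week to the six missed pathogenic controls. They may be stable but catalytically defective, so try a plate assay following tyrosine fluorescence. Start with 1 mM phenylalanine and 75 µM BH4, plus ferrous iron, catalase and DTT. Preincubate with phenylalanine, and include BH4 in the standards because it reduces the signal.

Record soluble yield too, since poor expression can itself indicate misfolding. Extra melt wells with 1 mM phenylalanine are nearly free and may reveal regulatory defects.

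Dilute buffer can also hide a tendency to aggregate under the crowding found in cells. Use spare protein to heat any unexplained misses with and without 30% Ficoll 70, alongside wild type, benign controls and matched blanks. This may not help with your enzyme, so adopt it only if it separates the misses from the benign controls.

If activity catches the misses, run it on all 120. Either way, a normal melt alone shouldn't earn a benign call when it misses 30% of your pathogenic controls.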